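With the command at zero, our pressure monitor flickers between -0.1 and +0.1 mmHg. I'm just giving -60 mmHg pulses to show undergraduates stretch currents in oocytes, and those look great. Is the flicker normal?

Yes, that's normal. A flicker of ±0.1 mmHg is just the last digit of the display responding to a little sensor noise and rounding. It is less than 0.2% of your -60 mmHg pulse and far too small to matter to the oocyte's stretch-activated channels. Since it is centred on zero, there is no offset to adjust either.

Carry on as you are, with the usual check at the start of each session that the monitor reads zero with the line open to air. It would only deserve attention if the baseline wandered by a few mmHg or the pulses stopped reaching their target, in which case you would look for a loose fitting or liquid in the tubing.

If a student asks about it, try stepping from 0 to -60 mmHg in 10 mmHg increments, with several seconds of rest between pulses. They will see how much suction it takes to recruit the channels, and how tiny the flicker is by comparison.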